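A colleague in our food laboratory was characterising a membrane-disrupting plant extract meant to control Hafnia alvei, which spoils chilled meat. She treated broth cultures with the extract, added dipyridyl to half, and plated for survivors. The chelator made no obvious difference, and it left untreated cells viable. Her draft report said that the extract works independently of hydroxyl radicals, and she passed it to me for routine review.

Hold that conclusion until you have shown that dipyridyl lowers the radical signal in extract-treated cells, I wrote. For now, say that survival was unchanged, suppression was not confirmed, and radical involvement is undetermined.

Your control shows only that the chelator is tolerated alone. Paired with a membrane-active substance, it can intensify the radical signal, DNA damage and killing. In principle, such harm could cancel a real benefit and leave your plates looking the same. Showing protection against some other stress would not close this gap.

Please repeat the experiment with at least three independent cultures, crossing extract and solvent with 0, 250 and 500 µM dipyridyl. For every combination, obtain colony-forming units (CFU) and hydroxyphenyl fluorescein (HPF) fluorescence by flow cytometry. Include no-dye samples, especially as plant extracts can fluoresce. Express killing as log10(CFU without extract / CFU with extract), matching the chelator dose in both counts.

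A decline in both HPF and killing would suggest that radicals contribute. Baseline HPF with continued killing would suggest that they are unnecessary. Persistent or rising HPF would leave the test inconclusive, and increased killing would indicate that extract and chelator interact. Bear in mind that HPF also responds to some other oxidants.

Whatever you find, measure killing and HPF in air and under anaerobic conditions, with no chelator. Use anaerobically grown starters and oxygen-purged broth, and verify that an obligate aerobe cannot grow in the setup. Full killing there would let you say that reactive oxygen is not required, without excluding a contribution in air.

The evidence for this reversal is limited to one compound in E. coli, and other membrane-active agents give mixed results, including protection. It may not apply to Hafnia, which is why you should check. If chelation lowers the signal and the anaerobic result agrees, you can interpret the experiment normally.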